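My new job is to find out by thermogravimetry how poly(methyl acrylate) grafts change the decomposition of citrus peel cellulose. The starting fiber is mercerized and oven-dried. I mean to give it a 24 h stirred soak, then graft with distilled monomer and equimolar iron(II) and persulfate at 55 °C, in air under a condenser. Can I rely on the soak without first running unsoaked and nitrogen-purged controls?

Yes. This is the very fiber, monomer and temperature for which the soak works. I can expect a gain above 80%, where unsoaked powder would give about 2% and leave me heating nearly plain cellulose. I can skip the nitrogen control too, since excluding air does not help soaked fiber in this setup. Cutting back the iron would not help either.

I'll stir 0.5 g slowly in 100 mL of water for the full day at room temperature, warm it to 40 °C, and give the salts 10–15 min. Then I'll add monomer slowly to 0.24 mol/L and graft for 120 min. I mustn't change the volume or stop early, because soaking won't rescue that.

The one loose number is the absolute salt dose. I'll guess a few millimolar of each and adjust it using the mass gains, which I need anyway. Those come after a water wash, 72 h of acetone Soxhlet extraction and drying.

I don't need to know why soaking works to use it. The first flask goes on the stirrer today.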